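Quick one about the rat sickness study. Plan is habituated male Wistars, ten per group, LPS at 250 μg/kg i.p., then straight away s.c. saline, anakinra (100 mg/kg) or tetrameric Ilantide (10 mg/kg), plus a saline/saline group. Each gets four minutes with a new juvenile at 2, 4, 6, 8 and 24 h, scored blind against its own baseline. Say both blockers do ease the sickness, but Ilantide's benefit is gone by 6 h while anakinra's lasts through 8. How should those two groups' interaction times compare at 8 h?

The thing I'd look at is that the 8 h session is each rat's fourth test since injection, by which time the LPS effect may be starting to wane. Repeated testing could reduce interest in the juvenile, and spontaneous recovery could shrink the room for a drug to show any benefit.

Neither should upset this comparison. A new juvenile each time limits habituation, both groups go through the same schedule, and the saline/saline rats will show any drift from testing or time of day. As for recovery, rats given 250 μg/kg generally still show reduced social interest at 8 h and are largely better by about 24 h. Besides, if anakinra is still giving a benefit at 8 h, the LPS/saline rats must still have a deficit for it to relieve.

So at 8 h the anakinra rats should spend more time investigating the juvenile than the Ilantide rats, expressed as a percentage of their own baselines. The Ilantide group should look much like the LPS/saline group, while the anakinra group should sit closer to saline/saline, though it needn't be fully back to normal. Compare the two drug groups directly within your repeated-measures analysis, since the size of the gap will determine whether ten per group resolves it. By 24 h I'd expect them to have largely converged as the sickness wears off.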